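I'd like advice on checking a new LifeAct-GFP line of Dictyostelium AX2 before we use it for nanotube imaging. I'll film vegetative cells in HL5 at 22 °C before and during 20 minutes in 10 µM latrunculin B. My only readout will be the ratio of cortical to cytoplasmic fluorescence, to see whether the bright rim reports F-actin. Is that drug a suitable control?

Yes, it is. Latrunculin B misleads in these amoebae when it is meant to eliminate nanotubes, because at this dose it makes them over ten times as common. You are measuring only the cortical signal. The drug sequesters actin monomers and disassembles cortical F-actin, which is exactly what your test requires, and extra connections between cells don't undermine that.

1. Prepare a drug dish and a vehicle dish with the same DMSO concentration.
2. Record a baseline, then follow both for 20 minutes with identical illumination and camera settings.
3. Subtract background from the cortical and cytoplasmic intensities, and divide the first by the second for each cell.
4. Compare the change between dishes. The vehicle dish will reveal any effect of solvent, handling or repeated imaging.

Expect the rim to fade as the cells round up. Go ahead with latrunculin B, and if the ratio falls with the drug while holding steady in vehicle, conclude that the cortical signal reports F-actin.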